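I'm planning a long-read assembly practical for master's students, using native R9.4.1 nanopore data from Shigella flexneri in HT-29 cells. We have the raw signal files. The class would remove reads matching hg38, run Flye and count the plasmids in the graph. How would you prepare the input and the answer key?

Add a step before Flye, or your students will count human repeats as plasmids and find the chromosome tangled with the biggest real one. Escaping hg38 doesn't make a read bacterial.

Supply reads basecalled with Guppy's all-context modification model, tags included. After host removal, have students retain only reads showing 6-methyladenine in at least one Dam recognition site. Human cells lack Dam, so this needs no Shigella reference. They will recover the real plasmids and the chromosome, which may span a few contigs. Write your answer key from that assembly.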